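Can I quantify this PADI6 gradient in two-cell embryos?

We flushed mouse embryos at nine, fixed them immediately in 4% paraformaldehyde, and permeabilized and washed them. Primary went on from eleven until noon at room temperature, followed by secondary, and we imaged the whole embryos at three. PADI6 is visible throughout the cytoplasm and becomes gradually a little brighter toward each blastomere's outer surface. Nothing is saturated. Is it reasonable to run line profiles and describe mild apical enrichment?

Dismissing this as a staining artifact would throw away a plausible result. The misleading PADI6 ring arises when paraformaldehyde-fixed whole cells spend a long time, typically overnight, in primary antibody or in buffer beforehand. It looks like a brilliant border around nearly blank cytoplasm.

Your embryos went from collection to the end of a one-hour primary in a single morning, so that delay never occurred. The well-stained interior agrees with this, and a modest apical gradient fits the greater density of lattices there at the two-cell stage.

Go ahead with your profiles. Choose a plane through each blastomere's center, subtract background, and draw a line of fixed width from the apical surface toward the cell contact, avoiding the nucleus. Divide mean apical intensity by mean interior intensity, and average the two blastomeres so each embryo counts once. Describe the enrichment as mild and graded, and back it with sections for publication, as with any cortical localization.

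Keep your current timetable. Labs have had differing results with longer ones, so if you ever extend it, check against same-day embryos first.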